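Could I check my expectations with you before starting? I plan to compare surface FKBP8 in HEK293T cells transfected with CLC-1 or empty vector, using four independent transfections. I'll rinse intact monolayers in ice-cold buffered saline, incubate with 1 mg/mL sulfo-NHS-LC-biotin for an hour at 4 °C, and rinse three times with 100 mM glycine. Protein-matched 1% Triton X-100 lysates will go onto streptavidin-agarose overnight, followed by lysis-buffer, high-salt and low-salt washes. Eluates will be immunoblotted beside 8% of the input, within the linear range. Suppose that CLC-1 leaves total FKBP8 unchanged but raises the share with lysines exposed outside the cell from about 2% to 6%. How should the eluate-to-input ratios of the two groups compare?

I start with what the beads count. The reagent labels accessible amines, so recovery should track the share of FKBP8 with exposed lysines, and matching lysates works because total FKBP8 is unchanged. FKBP8 is mostly internal, though, so I wonder whether a little leakage could swamp a 2% signal. The sulfonate keeps the reagent out of intact cells, the cold suppresses endocytosis, and glycine quenches leftovers before Triton exposes the interior. Damaged cells and sticky agarose could still contribute. A shared background of 1% of total FKBP8 would turn threefold into about 2.3-fold, but it would take roughly 10% to flatten it to 1.3-fold. That seems unlikely with healthy monolayers and these washes, provided the glycine is in buffered saline and the loosely attached cells are rinsed gently.

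Next I consider what Triton leaves intact. It can preserve complexes, so unlabelled FKBP8 could ride down on biotinylated CLC-1 and inflate that group alone. To rival the real increase, about 4% of all cellular FKBP8 would have to stay bound to the surface fraction of the channel through overnight dilution and the washes. Chaperone contacts are generally transient, so I would expect a smaller contribution. Denaturing one aliquot in SDS and diluting it before capture would check this.

I therefore expect the eluate-to-input ratio to be about three times higher with CLC-1, perhaps slightly less because of background. With complete recovery and the whole eluate loaded beside 8% input, the band ratios would be about 0.25 for empty vector and 0.75 for CLC-1. Incomplete labelling or capture would lower both while preserving the fold difference. A no-biotin sample and a blot for an abundant internal protein would show how much background there is.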